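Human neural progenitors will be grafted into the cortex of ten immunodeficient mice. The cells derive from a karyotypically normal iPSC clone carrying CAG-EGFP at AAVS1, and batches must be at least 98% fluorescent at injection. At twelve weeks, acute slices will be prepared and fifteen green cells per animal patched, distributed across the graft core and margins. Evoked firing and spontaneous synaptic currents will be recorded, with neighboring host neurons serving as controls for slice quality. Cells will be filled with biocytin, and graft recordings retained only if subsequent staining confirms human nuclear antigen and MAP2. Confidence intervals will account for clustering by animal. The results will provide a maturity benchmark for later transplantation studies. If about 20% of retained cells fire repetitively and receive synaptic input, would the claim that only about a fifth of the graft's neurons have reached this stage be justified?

The 20% describes cells that were green, could be patched and passed the staining, so I need those cells to represent the graft's neurons. Human nuclear antigen and MAP2 largely exclude host cells and undifferentiated progenitors. Healthy host recordings would argue against poor slices, and sampling both core and margins covers the obvious regional differences. With up to 150 cells from ten mice and clustering accounted for, I should also be able to tell a fifth from a half.

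But will all the human neurons still be green at twelve weeks? The 98% figure comes from progenitors on the day of injection, before months of differentiation and chromatin remodeling. CAG at AAVS1 is among the more dependable arrangements, yet it can still be silenced, and a normal karyotype says nothing about that. A human neuron that had gone dark would be passed over as a mouse cell. Staining the recorded graft cells cannot reveal this, because it only tests those already chosen for being green.

If fluorescence were lost at random, the estimate would survive. However, silencing can accompany differentiation, so I cannot assume that it is independent of maturity. Suppose half the neurons were dark and 60% of those met the criteria. The true fraction would be 40%, while the recordings would still give 20%, and later studies would inherit a benchmark that was wrong by half. If instead 95% remained green, the dark cells could only move the answer between 19% and 24%.

I do not know which case is nearer the truth, and expression may well hold up, but the same brains can settle it. I would stain sections spanning core and margins for human nuclear antigen and MAP2, then count how many of those neurons show native EGFP bright enough to have been picked for patching.

Until that count shows that nearly all do, I would not accept the claim about the whole graft. I would report that about a fifth of the sampled EGFP-positive human neurons had reached this stage.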